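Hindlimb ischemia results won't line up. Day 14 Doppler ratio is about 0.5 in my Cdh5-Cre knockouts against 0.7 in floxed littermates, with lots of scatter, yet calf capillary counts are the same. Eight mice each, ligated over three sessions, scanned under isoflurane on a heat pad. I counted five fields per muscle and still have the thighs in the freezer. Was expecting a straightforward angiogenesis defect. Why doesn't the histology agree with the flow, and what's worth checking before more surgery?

My best bet is a collateral growth defect. Flow recovery after femoral ligation depends mostly on arteries enlarging in the thigh, so it can lag despite normal calf capillary counts. With that scatter, though, first confirm that the Doppler difference is real.

1. Plot each mouse by session and sex, and analyze genotype with session included. Check immediate postoperative ratios if you have them. Differences between sessions suggest surgical variation, consistently lower knockout values suggest poorer native collaterals, and later divergence suggests impaired remodeling.

2. Reanalyze the scans blind, with identical foot regions. Inspect raw flux in the unligated foot, since temperature and isoflurane depth can shift the ratio considerably.

3. Section both thighs at matched levels through the adductors and gracilis. Stain for smooth muscle actin and CD31, and measure collateral number, diameter and wall area. Without perfusion fixation, perimeter is more reliable than lumen diameter. Smaller collaterals in ligated knockout thighs would explain your result.

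4. Recount capillaries per fiber across whole calf sections. Five fields can miss patchy injury, and atrophy inflates counts per area.

If those are unrevealing, confirm endothelial deletion, then test vasodilation and lectin perfusion in the next cohort, since stained capillaries need not carry blood. Size that cohort from your observed scatter, balance genotypes within sessions, and scan at a rectal temperature of 37 degrees.

Constitutive Cdh5-Cre can also recombine in sensory neurons, which help regulate limb blood flow. This may vary with line and allele, so if they express your gene, check lumbar dorsal root ganglion sections for its loss from neurons before calling the defect endothelial. If it is lost, confirm the phenotype with Cdh5-CreERT2 induced in adults, verifying that neurons are spared.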